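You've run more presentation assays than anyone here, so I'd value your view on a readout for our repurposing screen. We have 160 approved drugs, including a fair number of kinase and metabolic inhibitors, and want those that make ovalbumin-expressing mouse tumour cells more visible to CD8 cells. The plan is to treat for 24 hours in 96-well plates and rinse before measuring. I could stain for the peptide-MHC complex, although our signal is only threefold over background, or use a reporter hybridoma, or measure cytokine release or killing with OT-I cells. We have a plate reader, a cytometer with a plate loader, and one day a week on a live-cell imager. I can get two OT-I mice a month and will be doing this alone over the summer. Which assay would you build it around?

I'd build it around the reporter hybridoma, ideally B3Z with CPRG on your plate reader, and save OT-I cells for confirming hits. It is cheap, needs no mice and is manageable alone.

Seed about 10,000 tumour cells per well and treat at 1 and 10 µM in duplicate. Wash three times, add 50,000 to 100,000 B3Z overnight, then lyse with CPRG and read at 570 to 595 nm. Include DMSO, IFN-γ-pretreated and OVA-negative controls on every plate, and check first that baseline sits well below saturation. Run a parallel crystal violet plate for cell number, since metabolic inhibitors distort ATP and tetrazolium readouts.

Your main risk is carryover of kinase inhibitors, which can silence the reporter. Pilot a light fixation of the treated cells (1% paraformaldehyde for 10 minutes, then glycine and thorough washing), and adopt it if the signal survives. Drugs such as rapamycin may lower responses despite washing and normal viability and MHC-I, hiding hits. To check this in your line, run matching drug-treated OVA-negative cells pulsed with subsaturating SIINFEKL, which needs no processing. A similar fold drop from DMSO in both suggests general suppression, so judge those drugs by staining.

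Take the best 10 to 15 drugs through dose responses, using the other assays as follows:

- OT-I IFN-γ release confirms the effect in primary cells. Expand and freeze effectors from each mouse.
- Peptide-MHC staining alongside total H-2Kb helps explain hits, although its window is narrow for screening.
- Imaging OT-I killing suits the final few. Include drug-only wells to separate toxicity from sensitisation.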